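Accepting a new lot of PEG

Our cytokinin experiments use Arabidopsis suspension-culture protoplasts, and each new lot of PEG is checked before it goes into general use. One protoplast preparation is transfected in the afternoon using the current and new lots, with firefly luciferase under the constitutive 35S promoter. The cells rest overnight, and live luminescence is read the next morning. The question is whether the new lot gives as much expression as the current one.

Use the ordinary overnight schedule for this check. Waiting is harmful when measuring cytokinin induction of ARR5-luciferase, because rising basal light masks the response. Those assays start about six hours after transfection and need co-expressed ARR2 to give enough induction to inhibit. Here the promoter is constitutive and nothing is being induced. The luciferase that builds up overnight is the signal you want, so neither an early start nor ARR2 is needed.

1. Make both PEG solutions on the same day to the same recipe, so that solution age does not affect the comparison.
2. Divide the protoplasts into aliquots of about 200,000 cells. Mix gently between aliquots, because the cells settle quickly.
3. Perform four to six transfections per lot with 3 µg of one plasmid stock. Alternate between lots and keep exposure times equal, so that handling order favours neither.
4. Include a sample without DNA, which gives the background reading.
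5. Wash the cells and rest them for about sixteen hours at 25 °C. Equal resting times give every sample the same opportunity to express the enzyme.
6. Inspect the cells under a microscope, since a lot that damages them is unsuitable even if the survivors are bright.
7. Transfer equal volumes to a white plate and add D-luciferin to 200 µM. Let the signal settle, then read all wells with the same settings, checking that the detector is not saturated.
8. Subtract background and divide the mean for the new lot by the mean for the current lot. Do not normalise to a co-transfected marker, as that would cancel the difference in delivery you are measuring.
9. Accept the lot if the cells look healthy and expression is within the usual replicate variation of the current lot, or higher. Repeat borderline results with fresh protoplasts, because preparations vary.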